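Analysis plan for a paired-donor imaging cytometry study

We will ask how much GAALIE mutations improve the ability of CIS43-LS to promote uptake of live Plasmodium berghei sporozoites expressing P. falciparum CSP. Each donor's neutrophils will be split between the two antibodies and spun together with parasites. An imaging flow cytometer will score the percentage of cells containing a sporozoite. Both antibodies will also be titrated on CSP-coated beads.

Bead data will be used for ranking only. GAALIE improves CIS43-LS on both targets, but the active doses differ greatly. Beads show little uptake under 100 ng/mL, while live sporozoites are engulfed robustly at 5 ng/mL. A comparison at bead-active doses alone could therefore fall on a plateau and understate the improvement.

The initial parasite dose will be 5 ng/mL. A run will be accepted if CIS43-LS uptake clearly exceeds that with a matched Fc-silent N297G antibody, and this background will be subtracted within each donor. Spins and the no-wash procedure will be held constant, because we cannot yet separate their contribution to the gap from that of native CSP.

A pilot will expose beads and parasites to 0, 5, 100 and 1,000 ng/mL under identical handling, with viability checks at the upper doses. If parasites need more than 5 ng/mL, the range will move upward. Otherwise we will try 125 to 0.04 ng/mL, plus 1 µg/mL. The primary comparison will be the within-donor difference at a dose, fixed after that titration, where uptake is still rising.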